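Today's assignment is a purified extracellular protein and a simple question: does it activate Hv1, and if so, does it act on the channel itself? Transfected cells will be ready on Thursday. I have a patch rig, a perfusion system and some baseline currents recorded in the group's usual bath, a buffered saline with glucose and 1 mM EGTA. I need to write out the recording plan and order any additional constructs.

Those baselines were recorded in chelator, so they may already represent an activated channel. In HEK293T cells, EGTA or EDTA lowers the half-activation voltage (V½) by around 40 mV, enough to hide albumin's entire effect. My protein could be missed in the same way. Changing the bath therefore comes first.

1. I will make 100 mM HEPES, 100 mM NaCl and 10 mM glucose, pH 7.5, omitting chelator and added divalents. Pipettes get 100 mM Bis-Tris, 100 mM NaCl and 10 mM glucose, pH 6.5.

2. I will put 1 mM EGTA in a separate aliquot and record four pH-matched conditions: no addition, protein, EGTA and both. Masking varies, so every new cell type or protein needs this comparison.

3. From −60 mV, I will apply 1.5 s steps up to +60 mV every 10 s. Conductance is G = I/(V − Vrev), where Vrev is the reversal potential. Fitting G = Gmax/[1 + exp(−zF(V − V½)/RT)] gives V½ and the effective gating charge z, with F, R and T having their usual meanings. Albumin at 500 µM is my positive control and should reversibly increase current at 0 mV.

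4. I will order H140A, whose zinc affinity is some 30 times weaker. A protein that merely collects zinc should lose much of its effect there, while a direct activator should keep it.

5. I will look for a specific contact by mutating the S3–S4 loop and exchanging it with that of an insensitive homolog. Changes at H193 will be ambiguous because it also coordinates zinc.

6. I will test association by FRET or single-molecule colocalization, alongside an unrelated protein of similar mass.

Losing the response in EGTA will not exclude direct action, since association can persist without a further gating shift. Nor will a shift in plain bath prove binding. How chelators move gating is unsettled, and metal removal may contribute.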